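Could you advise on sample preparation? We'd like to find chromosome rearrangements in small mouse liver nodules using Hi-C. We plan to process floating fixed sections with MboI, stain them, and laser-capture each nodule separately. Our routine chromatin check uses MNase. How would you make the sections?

Your enzyme has to soak into intact material, and anything beyond its reach drops out of the measurement. Chemists see this pattern when clumped cellulose gives low sugar yields, probably because acid is slow to enter the clumps.

Treat each section as such a clump. Uncut DNA contributes no ligation junctions, so a real rearrangement could have too few supporting contacts to be called.

Cut at 8–10 µm. Thicker liver digests poorly with MboI, possibly for lack of penetration, while still passing an MNase check. For strength, first fix in 1% paraformaldehyde for 4 h at 17°C, after which thin liver withstands the hour in 1.2% SDS at 65°C. Nodules may behave differently, so confirm with an MboI thickness series on spare nodular tissue.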